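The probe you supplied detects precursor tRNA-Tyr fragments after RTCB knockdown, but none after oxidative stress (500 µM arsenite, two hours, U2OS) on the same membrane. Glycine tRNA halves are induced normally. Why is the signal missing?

My best bet is the choice of oxidant. Pre-tRNA-Tyr fragments accumulate when RTCB ligation fails, and peroxide or menadione can oxidatively inactivate that complex. Under your conditions, arsenite tends to leave it active while freeing angiogenin and related RNases from their inhibitor RNH1, which gives your glycine halves. The knockdown lane shows that the probe and transfer worked.

This may not hold everywhere, so check it in your cells with 100 µM menadione for two hours, which should give both precursor fragments and halves. Run vehicle, arsenite and knockdown RNA alongside. Fragments appearing with menadione but not arsenite would confirm an oxidant-specific response. If menadione gives nothing, try fresh 1 mM hydrogen peroxide for two hours in pyruvate-free medium, since pyruvate destroys peroxide. Expect precursor fragments but few halves, because peroxide largely leaves the RNases bound to RNH1.

The other possibility is that two hours of arsenite has repressed Pol III transcription, leaving little precursor to process. Look at the intact precursor band on your existing blot, and if it is depleted, sample at 15, 30 and 60 minutes. Also try a longer exposure with the knockdown lane covered, in case the signal is simply weak.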